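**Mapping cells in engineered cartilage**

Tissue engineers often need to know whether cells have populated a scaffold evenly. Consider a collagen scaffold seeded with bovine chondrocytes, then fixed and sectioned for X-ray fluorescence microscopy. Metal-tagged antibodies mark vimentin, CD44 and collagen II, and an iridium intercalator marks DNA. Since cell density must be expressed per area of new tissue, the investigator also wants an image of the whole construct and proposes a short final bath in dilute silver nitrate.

The silver bath should be omitted. Following an iridium intercalator, as little as 10 µM silver nitrate can produce flakes that carry both elements. The construct may still be well outlined, but deposits in the iridium map can make empty matrix appear populated. Excluding silver from the analysis does not remove them.

Instead, wash the antibody-labeled sections twice in Tris-buffered saline, apply the intercalator for ten minutes, and wash for five minutes in the same buffer. Dip them in doubly distilled water and dry them overnight at room temperature.

The antibodies supply the outline. Rescale each structural channel as (intensity − low)/(high − low), where the limits are its 0.5th and 99.5th percentiles. Clip the values to between zero and one, and average the well-stained channels. Use this image alongside iridium for segmentation.

How strongly flaking depends on staining conditions has not been established. Anyone who requires silver should first compare each stain alone with the combination on spare sections, accepting it only if flakes are absent and nuclei look unchanged.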